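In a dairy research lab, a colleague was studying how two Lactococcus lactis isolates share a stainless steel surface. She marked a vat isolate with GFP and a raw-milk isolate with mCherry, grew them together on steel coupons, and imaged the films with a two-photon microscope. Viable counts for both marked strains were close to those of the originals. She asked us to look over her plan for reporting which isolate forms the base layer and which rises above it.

The plan assumes that each marked strain builds what its parent would build, and viable counts cannot establish that. A flat film and a field of towers can release equal numbers of cells. In Streptococcus mutans, an mCherry construct can cause aggregation in one isolate yet make no visible difference to another. That evidence is narrow, does not single out the protein as the cause, and may not extend to Lactococcus. Her design nevertheless has the same weakness, because each isolate appears with only one construct. A strain made clumpy by its marker could easily be reported as the natural upper layer.

The essential repair is to put each reporter into each isolate and examine the resulting strains singly. She should prepare six kinds of coupon, four marked and two parental, in three or more independent batches. All should receive a common counterstain that her detectors can distinguish from both proteins, followed by stacks at a minimum of five locations. Fluorescent dextran is worth including only if her isolates make glucan from sucrose.

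For each strain, she should record whether growth is continuous or clustered, how much steel is covered, how large the clusters are and how thick the film is. A consistent shift from the parent that exceeds batch variation disqualifies that strain. A pass in the vat isolate gives no assurance about the milk isolate.

The remaining strains determine the mixture. With all four acceptable, she should grow both color assignments and verify that the same isolate lies underneath. With one acceptable assignment, she should use it exclusively. With none, she needs a different backbone or reporter.

Finally, she should inoculate single-strain and 1:1 coupons with equal cell totals. Height, volume per area and overlap, read with both cross-sections and top views, will then describe the layering, with each marked strain's solo coupon showing what the partner changed.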